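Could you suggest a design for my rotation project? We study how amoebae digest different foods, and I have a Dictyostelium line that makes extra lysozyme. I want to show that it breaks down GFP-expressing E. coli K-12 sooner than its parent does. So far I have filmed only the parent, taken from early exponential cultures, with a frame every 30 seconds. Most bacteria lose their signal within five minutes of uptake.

Your parent finishes so quickly that an improvement could go unseen, so slow it down first. Dense growth can lengthen Klebsiella destruction severalfold, but you must check that this carries over to E. coli.

Film the parent alone after growth to 0.7, 2, 3.5 and 5 × 10⁶ cells/mL. Adopt the lowest density at which half the ingested bacteria stay green for 15–20 minutes while crawling and uptake remain normal. Then harvest both lines at that density, matching closely, because a denser parent would flatter your line. Restrict your conclusion to that density.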